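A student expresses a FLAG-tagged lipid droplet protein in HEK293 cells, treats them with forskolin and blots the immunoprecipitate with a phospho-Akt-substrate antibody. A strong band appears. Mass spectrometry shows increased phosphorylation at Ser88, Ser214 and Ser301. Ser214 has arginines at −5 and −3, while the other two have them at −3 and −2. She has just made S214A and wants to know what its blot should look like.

**1. How does this band arise?**

Forskolin raises cAMP and activates PKA, which can phosphorylate several basic sites on one protein. Every site the antibody binds feeds the same band. Although the antibody nominally requires arginines at −5 and −3, it can also bind PKA-type sites lacking the −5 arginine, such as Ser88 and Ser301.

**2. What should S214A show?**

Expect the band to remain, possibly weakened. Counting only the full consensus match overlooks two plausible contributors. Motif fit cannot predict how much signal survives, and a surviving band would not mean that Ser214 was unphosphorylated in wild type.

**3. How can she find the responsible sites?**

She should blot wild type and the single, double and triple mutants, each with and without forskolin. After dividing each phospho-signal by its FLAG signal, she calculates the retained fraction as the mutant's treated-minus-untreated value over that of wild type. Reaching background may take all three substitutions. Evidence for this expectation is limited and qualitative, so her panel must settle each site's contribution.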